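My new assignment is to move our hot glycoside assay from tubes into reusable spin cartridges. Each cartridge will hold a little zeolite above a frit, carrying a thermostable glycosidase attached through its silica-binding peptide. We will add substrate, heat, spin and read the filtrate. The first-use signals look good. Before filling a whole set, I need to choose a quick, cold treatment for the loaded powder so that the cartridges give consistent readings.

A frit retains powder but passes detached enzyme, so I need the proteins linked together. I will rotate the powder in 10% glutaraldehyde at pH 6 and 4 °C for 90 minutes, washing before packing. Dropping to 0.5% for gentleness could leave roughly half the activity able to escape.

I cannot assume this dose suits our cartridges. I will soak treated and untreated beds in 1 M betaine, which displaces the peptide, then assay filtrates and beds. Only the untreated filtrate should contain enzyme, and the treated bed must remain active.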